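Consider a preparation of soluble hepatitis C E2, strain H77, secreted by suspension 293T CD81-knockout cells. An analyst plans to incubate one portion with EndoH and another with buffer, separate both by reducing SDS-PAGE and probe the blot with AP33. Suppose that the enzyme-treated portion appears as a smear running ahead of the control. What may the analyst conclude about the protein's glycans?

The smear can be read in the ordinary way. AP33 loses its blot signal when this protein is digested with PNGase F, despite needing no glycan for binding. Here, however, the enzyme is EndoH, and EndoH-treated E2 remains detectable. EndoH cleaves high-mannose and some hybrid glycans, leaving one sugar on an intact asparagine, while complex glycans stay attached. Molecules that lose different numbers of glycans migrate different distances. The analyst should therefore report partial glycan removal and conclude that the preparation carries EndoH-sensitive glycans.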